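A hasty reader of a cytometry plot would count dimly stained cells in an old marrow culture as other blood lineages. They may be mast cells, which bind antibodies indiscriminately, probably through their granules. Omitting the antibodies cannot reveal this, but substituting irrelevant ones can. In general, a control must reproduce what a reagent does apart from its intended action.

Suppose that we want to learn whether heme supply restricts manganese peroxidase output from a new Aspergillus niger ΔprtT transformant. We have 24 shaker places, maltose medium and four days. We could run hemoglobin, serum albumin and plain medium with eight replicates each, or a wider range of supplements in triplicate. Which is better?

The narrow design tests one component by adding a whole substance, so incidental effects can pass for specific ones. Heme is like the antibody's specificity, and protein bulk like its stickiness. But albumin is no matched substitute. It gives only a small share of hemoglobin's gain, which can falsely indicate heme limitation.

Choose the wider range. Heme-free soy or milk can reproduce the gain even in ΔprtT, while hemin may fail. Outside results are mixed, so check each strain.

1. Autoclave 50 g/L soy protein and skim milk stocks for 15 minutes. Filter the hemoglobin.
2. Test 5 g/L soy, 7.5 g/L milk, hemoglobin matched to each in protein, fresh hemin, soy plus hemin, and plain medium.
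3. Assay daily against blanks.
4. Pursue heme supply only if hemin helps, alone or with protein.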